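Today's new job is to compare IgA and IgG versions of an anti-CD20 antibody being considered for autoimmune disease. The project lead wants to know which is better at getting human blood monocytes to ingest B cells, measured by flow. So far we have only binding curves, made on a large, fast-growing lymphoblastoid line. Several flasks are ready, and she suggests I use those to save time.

Those flasks are convenient, but a monocyte has to wrap itself around whatever it ingests. With an oversized target, both versions could sit at background and I would wrongly call them equally poor. Small primary B cells from blood should be my default.

I'll purify and dye them, then give 30,000 per well 30 minutes at 37°C with each antibody, initially at 0.05–1 µg/mL. Next come 90,000 monocytes in another color, for three hours. I must confirm that they express CD89, since IgA needs it. THP-1 cells may lack it, so they are no safe substitute.

Antibody-free wells will define the gate, and surface CD19 will flag B cells that are merely attached. For each version, I'll take the percentage of monocytes containing target dye and subtract the value for its own irrelevant isotype.

I can't be certain this line would fail. Reports vary between labs, and size is a likely explanation rather than a demonstrated one. A few parallel rows with the line will tell me whether it is usable here.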